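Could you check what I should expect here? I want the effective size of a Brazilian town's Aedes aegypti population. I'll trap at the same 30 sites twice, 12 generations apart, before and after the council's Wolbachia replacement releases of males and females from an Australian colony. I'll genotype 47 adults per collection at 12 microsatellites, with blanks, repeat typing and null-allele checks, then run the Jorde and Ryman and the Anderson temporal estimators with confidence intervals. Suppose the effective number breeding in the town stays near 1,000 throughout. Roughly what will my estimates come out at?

The measured quantity is allele frequency change, all of which the estimators attribute to drift after allowing for sampling. Twelve generations at an effective size of 1,000 give a standardised variance of about 0.006, against sampling noise of about 0.021.

Between collections, however, alleles also enter from Australia. Wolbachia passes through mothers, but the released females breed, and released males father viable offspring with infected females. Australian nuclear alleles therefore reach the second sample, where they pass every genotyping check and are counted as drift. Ordinary immigration from similar neighbouring populations would be minor by comparison.

The added variance is roughly the squared Australian ancestry fraction multiplied by the standardised squared frequency difference between the stocks, plausibly around 0.5. About 10% ancestry would nearly halve the estimate, 20% would give roughly 230, and 50% roughly 45. Mating with local mosquitoes and selection against colony genes could reduce that ancestry, but replacement releases are large enough to make a substantial contribution likely.

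Both methods will probably return tens to a few hundred, falsely suggesting a small population, unless the colony was first extensively backcrossed to local stock. Genotyping the release colony would measure the admixture. Estimating the town's size calls for two collections before release, or two well after mixing has settled, with larger samples to resolve such weak drift.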